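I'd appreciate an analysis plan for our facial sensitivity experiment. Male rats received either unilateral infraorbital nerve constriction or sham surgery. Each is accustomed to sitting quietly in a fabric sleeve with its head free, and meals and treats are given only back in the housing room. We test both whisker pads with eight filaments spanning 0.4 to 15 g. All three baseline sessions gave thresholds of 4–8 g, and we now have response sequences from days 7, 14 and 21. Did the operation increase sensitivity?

The usual approach is an up-down series ending at 15 g, and its flaw is that anything higher goes unmeasured. That matters when rats rear and eat from your fingers during chin testing. Their thresholds average around 16–32 g and require filaments up to 40 g, and an upward drift on the intact side can masquerade as hypersensitivity.

Your rats are not eating during testing, and their baselines sit comfortably inside your range. Keep your filaments and analyse as normal.

1. Confirm that each sequence stepped down after withdrawal and up after no response, giving six responses around threshold.
2. Convert it to grams with 10^(X + kδ). Here X is log10 of the last force, k is Dixon's value for the pattern, and δ is your mean log spacing, about 0.22.
3. Flag any readings at either end of the range.
4. Compare changes from baseline in log threshold between groups, allowing for repeated measurements of each rat.

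A greater fall on the operated side in constricted rats than in shams supports increased sensitivity.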